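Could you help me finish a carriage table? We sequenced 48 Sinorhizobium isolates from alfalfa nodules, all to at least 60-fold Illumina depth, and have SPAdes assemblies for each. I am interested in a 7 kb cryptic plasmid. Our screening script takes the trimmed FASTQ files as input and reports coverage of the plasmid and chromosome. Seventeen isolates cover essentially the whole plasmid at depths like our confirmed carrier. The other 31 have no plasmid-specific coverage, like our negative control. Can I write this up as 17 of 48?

Yes, you can go ahead with that figure.

A negative deserves a second look when it comes from searching an assembly, because SPAdes can leave a whole plasmid out of both the contigs and the graph despite having the reads to build it. Your script works on the FASTQ files, so the assembler had no opportunity to affect these calls. You also have adequate depth, controls that behave properly and no intermediate cases. I would finish as follows.

1. Make one row per isolate, and include both controls. Give the median chromosomal depth so readers can see that each negative was sequenced well enough.

2. Add two columns from the coverage output you already have. One is the number of plasmid bases covered divided by plasmid length. The other is median plasmid depth divided by median chromosomal depth.

3. Mark the 17 isolates that resemble your confirmed carrier as positive. State the cutoffs you used and where the controls fell.

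4. Mark the other 31 as "not detected in the reads". There is no reason to reassemble them with plasmidSPAdes, since it cannot build this plasmid from reads that lack it. There are also no borderline results for PCR to resolve.

5. Report detection in 17 of 48 isolates, or about 35%. If the isolates were sampled independently and you want to generalize to the field, add a binomial confidence interval.

6. In the methods, give the reference accession, software versions and alignment settings. Say explicitly that screening used trimmed reads, since anyone who sees SPAdes mentioned may assume that you searched contigs.

7. Include one sentence explaining that the result describes the sequenced material. As in any such survey, a plasmid lost during culture, extraction or library preparation would go unseen.

None of this requires new laboratory work, so you can write it up now.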